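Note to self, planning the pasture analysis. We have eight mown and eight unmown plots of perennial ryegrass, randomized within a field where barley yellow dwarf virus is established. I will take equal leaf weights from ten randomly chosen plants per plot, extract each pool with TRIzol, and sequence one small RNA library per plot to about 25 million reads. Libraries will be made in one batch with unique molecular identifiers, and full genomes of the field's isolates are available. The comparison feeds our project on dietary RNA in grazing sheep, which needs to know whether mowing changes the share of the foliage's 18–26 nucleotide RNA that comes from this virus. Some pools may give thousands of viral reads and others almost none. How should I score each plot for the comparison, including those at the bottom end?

Your sheep project asks for a share, so the natural score is viral molecules divided by all molecules of 18 to 26 nucleotides. Let me see whether anything makes that misleading.

Divergent isolates could escape mapping, but you have their genomes. Amplification bias is largely handled by your molecular identifiers, provided you deduplicate numerator and denominator alike. Mowing might change the amount of host small RNA and so shift the share without changing viral load, but that is still a change in the quantity you want. Ten plants may capture patchy infection unevenly, which adds noise among randomized plots without favouring either treatment.

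At the bottom end, it is tempting to call plots uninfected and drop them. But foliage containing almost no viral RNA is part of what sheep would eat, and mowing might act precisely by changing how many plants are infected. Excluding those plots could erase the effect.

Could the low counts be spurious? A few reads might come from index misassignment or chance matches to the host, and your design does not measure that background. It would matter if you declared infection from those reads or took logarithms, where two reads versus twenty looks large. On the original scale, assuming all 25 million reads were usable, those are 0.08 and 0.8 per million, against 200 for a pool with 5,000. Recomputing with the lowest counts set to zero would barely move the means, so your conclusion does not rest on their being real.

Score every plot as deduplicated viral molecules per million deduplicated molecules of 18 to 26 nucleotides, keeping low values and zeros as observed, with no threshold or pseudocount. Compare the eight mown and eight unmown scores by permutation, and report the difference in means with its confidence interval. I am confident in that scoring, though patchy infection may leave the interval wide.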